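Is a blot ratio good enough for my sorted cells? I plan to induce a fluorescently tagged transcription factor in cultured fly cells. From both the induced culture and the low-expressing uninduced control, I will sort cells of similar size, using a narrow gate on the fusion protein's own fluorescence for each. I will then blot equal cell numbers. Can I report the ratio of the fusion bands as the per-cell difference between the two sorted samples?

Best answer: Divide the background-subtracted induced band by the control band, keeping both within the blot's linear range.

Such a ratio misleads when a lysate mixes strong and weak responders, as happens with activated AOP in fly fat body despite an even GFP reporter. There you would stain the protein and count responding cells. Your gates already select similarly sized cells with a narrow level of the protein itself, so each lysate's average is close to its individual cells. Go ahead and report the ratio per cell for the sorted populations.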